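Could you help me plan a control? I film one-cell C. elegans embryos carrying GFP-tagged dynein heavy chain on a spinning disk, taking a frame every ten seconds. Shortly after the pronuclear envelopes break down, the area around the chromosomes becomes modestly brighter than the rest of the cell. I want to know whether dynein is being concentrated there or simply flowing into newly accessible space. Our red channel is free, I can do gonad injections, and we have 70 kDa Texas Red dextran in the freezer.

Order nonreactive rhodamine-labeled polyethylene glycol (PEG) for this control. Dextran itself collects in the spindle region after envelope breakdown, whereas PEG does not. A reference enriched 1.5-fold would make an equally enriched protein look passive. Another dextran is unlikely to help, because different sizes accumulate with similar timing.

Try 20–40 kDa PEG as a first guess, inject the gonad, and wait at least three hours. Evidence for the polymer difference is limited, so examine PEG alone first. It should stay outside intact pronuclei, then settle at a spindle-to-cytoplasm ratio near one, like free GFP in separate embryos. If it clearly overshoots, change the dye or polymer.

Next, film both channels and align the movies by tracer entry. For each channel, calculate N by dividing mean spindle intensity, with centrosomes masked, by mean embryo intensity before pronuclear growth. Once PEG plateaus, calculate E = N_dynein/N_PEG. This correction is reasoned rather than validated, so report N too. E above one supports enrichment beyond passive entry, though it does not establish specific binding.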